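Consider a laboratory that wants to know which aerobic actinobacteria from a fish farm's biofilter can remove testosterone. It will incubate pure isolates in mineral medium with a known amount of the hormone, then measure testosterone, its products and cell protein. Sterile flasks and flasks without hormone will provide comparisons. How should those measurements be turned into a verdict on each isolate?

The testosterone recovered from a flask is the amount added, less what the cells transformed and what was lost in other ways. Extracting the whole culture counts undissolved and cell-bound material, and a matching sterile flask estimates nonbiological losses. Thus:

Biological removal = testosterone recovered from the sterile flask − testosterone recovered from the culture.

Removal requires both a capable organism and conditions in which it acts. A clear, repeatable positive establishes both, so one is sufficient. A zero cannot say which was missing.

That ambiguity matters because some aerobic actinobacteria act on steroids only with a suitable carrier. This happens most often with cholesterol and occasionally with testosterone, so it is worth checking in biofilter isolates. Improved availability is a plausible but unproven explanation, and why the preferred carrier differs among strains is unresolved. The procedure follows without needing that answer.

1. Since no single delivery suits every strain, test 0.5–1 mM testosterone alone, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol. Run these together, or in turn until one succeeds. This is the main protection against a false zero.
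2. Since those doses are provisional and might inhibit cells, check growth with each carrier on a known substrate, and use less where growth suffers.
3. Since changing the medium can shift the baseline, give each condition duplicates and its own sterile and hormone-free controls. Measure protein, testosterone and metabolites throughout.
4. Since some strains also need something else to consume, repeat all three conditions with an additional organic substrate wherever removal is still absent.
5. Since that substrate, or possibly the carrier, can supply biomass, claim growth on testosterone only when cultures lacking extra substrate remove it and exceed their hormone-free controls in protein. Otherwise, call removal metabolism.

Accept an isolate that reproducibly beats its controls in any condition. For the others, record that metabolism was not detected and name the conditions used.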